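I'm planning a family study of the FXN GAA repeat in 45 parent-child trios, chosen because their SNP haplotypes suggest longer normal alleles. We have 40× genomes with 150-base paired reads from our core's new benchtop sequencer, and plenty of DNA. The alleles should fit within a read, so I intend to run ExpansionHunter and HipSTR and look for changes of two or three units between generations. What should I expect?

Expect apparent changes that never happened. At this Alu-embedded repeat, short-read calls can disagree with long-read amplicons in about two-thirds of carriers of longer normal alleles, though your instrument's rate may differ. Both callers are affected. HipSTR often reports only the short allele, so a child's inherited allele could look new. A shortage of reads spanning longer alleles is a likely cause.

I would size every parent and child from amplicons, including trios whose calls look consistent.

1. Use your genomes to assign SNP haplotypes and follow transmission.
2. Amplify the repeat by long-range PCR and check the products on a gel.
3. Sequence purified products by nanopore, using one basecalling model for all families. About 3,000 reads through the repeat per person is workable, although the minimum is unknown.
4. Call lengths with TRGT and inspect the reads, especially where a call conflicts with the gel or haplotype.

Depth cannot remove systematic nanopore bias. Before reporting any change between generations, size a subset by capillary fragment analysis, and include every parent-child pair that seems to differ.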